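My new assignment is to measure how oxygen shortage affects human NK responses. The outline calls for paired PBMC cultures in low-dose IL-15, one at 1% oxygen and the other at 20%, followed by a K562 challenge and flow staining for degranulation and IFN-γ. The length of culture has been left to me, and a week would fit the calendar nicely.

A week would give my control time to change. Normoxic cells divide and seem to lose cytokine output as a result, so by day 7 IFN-γ can favor hypoxia. CD107a also levels out, although killing stays impaired. I will therefore challenge whole PBMCs on day 3, divide the background-subtracted response at 1% by that at 20%, and show both values. Day 7 is for measuring target death or proliferation. Since the evidence for this timing is slim, I will try both days in a few donors with a division dye.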